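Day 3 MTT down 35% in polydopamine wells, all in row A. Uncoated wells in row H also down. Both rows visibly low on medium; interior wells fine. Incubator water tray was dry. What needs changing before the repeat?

Refill the water tray and change the plate layout. This looks like edge evaporation, which concentrates salts and stresses cells. Both outer rows lost medium and the uncoated wells also dropped, so the 35% can't be attributed to polydopamine. With every coated well in row A, this plate can't clear the coating either.

1. Clean the tray, fill it with warm sterile water and let the humidity recover overnight. Check the door seal and make topping up a weekly job.
2. Use only the inner 60 wells, assuming a 96-well plate, and fill the perimeter with 200 µl of sterile PBS or water.
3. Intersperse coated and uncoated wells across the interior, with about six replicates each, so that position is no longer tied to treatment.
4. Use 150 to 200 µl of medium per well and keep the plate away from the door and fan. Leaving it on the bench for 15 to 20 minutes after seeding helps the cells settle evenly.
5. Include cell-free coated and uncoated blanks, taken through the whole assay. Polydopamine absorbs at 570 nm and can reduce MTT, which could mask a real drop. Subtract the matching blank from each group.
6. On day 3, check volumes and photograph the cells, then replace the medium with equal volumes of 0.5 mg/ml MTT for 2 to 4 hours. Dissolve the formazan and transfer it to a clean plate for reading.

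To confirm that the incubator is fixed, weigh a spare filled plate now and again after three days. Losing more than about 5% of the liquid suggests that you still need a humidified, loosely covered box or a breathable seal.

If the coated wells match the controls on the repeat, evaporation explains the result. If they remain low with normal volumes, count nuclei to see whether there are fewer cells or just less metabolic activity, then try a shorter coating time and more thorough rinsing. Contact with a heavy polydopamine coat can slow division without killing cells, which rinsing won't fix. Results on this vary between labs, so check with EdU and a live/dead stain before calling a drop toxicity.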